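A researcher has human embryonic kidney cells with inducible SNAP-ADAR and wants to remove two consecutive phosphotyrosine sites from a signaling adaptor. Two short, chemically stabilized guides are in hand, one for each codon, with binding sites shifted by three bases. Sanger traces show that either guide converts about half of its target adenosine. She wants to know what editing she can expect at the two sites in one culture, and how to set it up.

A hasty prediction would treat 50% editing as 50% occupancy and conclude that the guides must divide the transcripts between them. But a G peak records past visits, because the edit remains after the guide leaves.

Suppose guide 1 binds a free transcript at rate a₁ and stays for a mean time t₁. Its ratio of bound to free transcripts is x₁ = a₁t₁, and likewise x₂ = a₂t₂. The free fraction is 1/(1+x₁) with guide 1 alone and 1/(1+x₁+x₂) with both. If enzyme is plentiful and neither edit affects the other, adding guide 2 multiplies the editing rate at site 1 by (1+x₁)/(1+x₁+x₂).

When visits are brief relative to the gaps between them, this factor approaches one, however chemically stable the guides are. Each site should then keep roughly its original yield without staggering or a dual-site guide. Brief binding is inferred from limited evidence, so the procedure includes a check.

1. Induce the editor 24 hours ahead and keep it induced.
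2. Transfect both guides in one mix at their validated doses, for example 2 pmol each in 150 µL for 50,000 cells.
3. Also pair each guide with a non-overlapping, enzyme-recruiting guide at the same total dose, since all guides draw on one enzyme pool.
4. Sequester residual guides with complementary DNA before reverse transcription, and calculate each yield from peak heights as G/(A+G).
5. Titrate the dose if any partner lowers editing. Consider staggering or redesign only if the overlapping partner alone does so.
6. For signaling assays, repeat the transfection at 48 hours and stimulate near 72 hours, adjusting for protein turnover.

Yields p and q imply a doubly edited fraction of pq under independence, or about a quarter here. Without that assumption, it lies between max(0, p+q−1) and min(p, q), and measuring it requires sequencing individual amplicons.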